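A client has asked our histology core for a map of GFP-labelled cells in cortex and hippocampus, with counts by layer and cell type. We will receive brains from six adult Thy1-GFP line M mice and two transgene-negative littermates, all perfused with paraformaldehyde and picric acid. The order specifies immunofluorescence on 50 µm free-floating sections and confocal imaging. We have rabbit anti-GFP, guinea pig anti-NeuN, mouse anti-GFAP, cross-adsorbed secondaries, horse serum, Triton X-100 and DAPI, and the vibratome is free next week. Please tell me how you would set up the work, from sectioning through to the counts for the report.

Line M should give me sparse, bright neurons, mainly layer 5 pyramidal cells in cortex and pyramidal and granule cells in hippocampus, with considerable variation between mice. I expect GFP cells to be NeuN-positive and essentially never GFAP-positive. These markers separate neurons from astrocytes, so finer identities will rest on position and shape.

The fixative may dim native GFP or add background, but anti-GFP should recover the signal, and the negative littermates will show what background looks like. Mouse anti-GFAP brings some risk of the secondary detecting endogenous IgG, though perfusion removes most of it and residual vessel staining is easy to tell from astrocytes. The three primary hosts are distinct, and horse serum conflicts with none of them.

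For the cell typing to hold, the antibodies must reach the middle of each section, because native GFP could shine where NeuN staining has failed and make a neuron look unidentified. At 50 µm, with Triton and a long free-floating incubation, I think that is unlikely, and the surrounding neurons in each stack would make it obvious. Bright dendrites could pass for cells in a projection, but counting nucleated somata through the stack avoids that.

I'll proceed with the standard workflow, cutting coronal vibratome sections into six series and staining one randomly chosen series from all eight brains together. After washing thoroughly in PBS, I'll block in 5% horse serum with 0.3% Triton, incubate in primaries for 48 hours at 4°C, and apply green, red and far-red secondaries with DAPI. I'll collect tiled, sequential confocal stacks at fixed settings, draw layers from NeuN and DAPI, and count GFP somata whose nuclei first come into focus within the counting depth. The client will receive atlas-aligned maps, with counts and densities by layer and cell type for each of the six mice.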